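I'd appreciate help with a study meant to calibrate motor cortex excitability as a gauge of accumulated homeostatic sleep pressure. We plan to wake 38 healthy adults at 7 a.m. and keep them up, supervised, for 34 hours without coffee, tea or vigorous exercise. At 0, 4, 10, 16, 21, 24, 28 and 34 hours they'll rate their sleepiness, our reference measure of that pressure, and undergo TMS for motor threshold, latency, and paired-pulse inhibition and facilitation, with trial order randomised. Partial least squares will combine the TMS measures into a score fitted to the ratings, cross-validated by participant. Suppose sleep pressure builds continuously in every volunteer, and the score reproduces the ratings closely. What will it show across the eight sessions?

The score will most likely stay low through the first day, climb overnight, peak at around 21 to 24 hours, and then level off or fall on the second day, even though sleep pressure is still building. It will be a gauge of sleepiness, which is a different quantity from the one you want.

Sleepiness reflects both homeostatic pressure and the circadian clock. At 0, 4 and 10 hours (7 a.m., 11 a.m. and 5 p.m.), growing circadian alerting offsets the accumulating pressure, so ratings stay fairly low, apart from some grogginess on waking. By 16 hours (11 p.m.) that support is fading and ratings rise. The 21- and 24-hour sessions (4 and 7 a.m.) lie near the circadian low in alertness, where ratings should be highest. At 28 and 34 hours (11 a.m. and 5 p.m.), alerting returns and people typically feel somewhat better, though sleepier than the day before.

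Partial least squares weights the TMS measures to match its target. If the score reproduces the ratings closely, it must reproduce their circadian component too, and it could rank someone awake for 34 hours below the same person at 24. Cross-validation by participant shows that this fit carries over to new people, but cannot show that the ratings measure homeostatic pressure.

I would fit the score to time awake, or better, to a modelled homeostatic curve that rises towards saturation, while accounting for circadian phase, ideally measured with melatonin. Your schedule already provides three pairs matched for clock time: 0 and 24, 4 and 28, and 10 and 34 hours. Differences within these pairs largely cancel the circadian contribution, and the last two also avoid sleep inertia. A useful pressure gauge should rise within each pair and hold or keep rising from 24 to 34 hours, even as your volunteers perk up.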